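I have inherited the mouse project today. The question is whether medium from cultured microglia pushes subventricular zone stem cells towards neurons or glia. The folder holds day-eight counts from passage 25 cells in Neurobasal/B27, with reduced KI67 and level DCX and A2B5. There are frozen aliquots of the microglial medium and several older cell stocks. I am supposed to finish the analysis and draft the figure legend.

Could these cultures have shown differentiation at all? The KI67 drop does not tell me. In human neural stem cells given monocyte medium, that drop can survive while Neurobasal/B27 hides the neuronal and glial responses. Extended passaging can also remove the glial one. That evidence is thin and may not carry over to mice, so I need a direct check.

My priority is to find a vial below passage 10 and plate it in KnockOut DMEM/F-12 with 2% B27, with sister wells in Neurobasal/B27. Both get one pool of microglial medium at 5%, 12.5% and 25% for eight days. Each dose needs a blank incubated without microglia, so I may have to prepare both afresh. Each base also needs a known inducer.

After independent repeats, I will fit percent positive ~ conditioning × basal medium × dose + (1 | experiment) for each marker and inspect the interactions. If the inducer works in both bases and the markers still stay level, I can believe the negative. For now, my legend will name the medium and passage and acknowledge possible masking.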